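Reading hastily, I would have expected little collagen IV signal from tissue-supporting membranes dissolved with collagenase, since that enzyme makes fragments that ordinary mass spectrometry searches miss. In fact it remains a leading component, probably because its end domains resist the enzyme and give easily detected peptides.

I would also have rejected alkaline extraction for sequencing tuberculosis cultures. Alkali separates DNA strands, and the library enzyme needs them paired. Yet cleaned extracts from some alkaline kits sequence well. Enough DNA survives or re-forms, and nobody knows how. Both times, I confused damage to most of a sample with loss of what the instrument needs.

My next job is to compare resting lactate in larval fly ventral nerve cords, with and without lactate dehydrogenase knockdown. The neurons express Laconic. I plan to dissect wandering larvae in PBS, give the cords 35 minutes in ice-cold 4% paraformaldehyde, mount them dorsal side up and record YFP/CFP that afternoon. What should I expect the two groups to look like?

Again, a destructive step stands between specimen and detector, and again the detector may need only a remnant. Fixative takes the place of collagenase or alkali, and my remnant could be the sensor's conformation. Assuming identical ratios, and cancelling the job, could lose me a real difference.

The parallels only give me a reason to look. What is known is that Laconic and Pyronic retain relative resting differences in adult mushroom bodies after 30 to 45 minutes of this fixation. There, the knockdown raises Laconic YFP/CFP in the γ lobes, indicating less lactate. I suspect a rise in my cords too, if they use the enzyme similarly, but larval tissue needs its own validation. I will bathe fresh cords in 40 mM lactate or PBS alone, then fix them identically. Lactate should lower the ratio. If it does, I will compare genotypes using one value per cord. Otherwise, I cannot interpret a null result.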